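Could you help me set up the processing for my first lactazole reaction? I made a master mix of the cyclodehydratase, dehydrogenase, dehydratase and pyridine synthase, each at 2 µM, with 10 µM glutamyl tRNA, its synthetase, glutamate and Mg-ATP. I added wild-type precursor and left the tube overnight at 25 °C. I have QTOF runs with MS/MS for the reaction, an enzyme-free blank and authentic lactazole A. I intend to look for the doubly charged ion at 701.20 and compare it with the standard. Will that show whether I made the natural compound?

Yes, that is the right target for your reaction.

The main product shifts by a water when these enzymes are supplied in stages. If azoles go in first and dehydration finishes without the pyridine synthase, all five free serines react and the product is 18 Da light. If dehydratase and synthase arrive together after the azoles, it is 18 Da heavy. Your master mix exposed the precursor to every enzyme from the first minute, so neither case applies and you should expect native lactazole.

Here is how I would process the files.

1. Verify the target mass. From the neutral precursor, subtract 80.104 Da for four azoles and 72.044 Da for four dehydrations. Then subtract the released leader amide and 18.011 Da for pyridine formation. Adding two protons and dividing by two should return about 701.20.
2. Extract that ion from all three runs with a window of about 0.1 m/z. It should appear in the reaction and the standard, and be absent from the blank.
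3. Extract 692.20 and 710.21 as the routine purity check for one water on either side. Expect traces at most.
4. Find the leader amide. Ring closure releases it, so it provides a second sign that the last step worked.
5. Inspect about 100 m/z on each side of the quadruply charged precursor. Any unreacted or partly modified peptide there tells you that conversion was incomplete.
6. Overlay the product and standard chromatograms, then compare their fragment spectra at the same collision energy. If retention drifted between injections, run a mixture of the two and look for a single peak.

When mass, retention time and fragmentation agree, report the product as lactazole A. You can keep the same reaction setup for your next batch.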